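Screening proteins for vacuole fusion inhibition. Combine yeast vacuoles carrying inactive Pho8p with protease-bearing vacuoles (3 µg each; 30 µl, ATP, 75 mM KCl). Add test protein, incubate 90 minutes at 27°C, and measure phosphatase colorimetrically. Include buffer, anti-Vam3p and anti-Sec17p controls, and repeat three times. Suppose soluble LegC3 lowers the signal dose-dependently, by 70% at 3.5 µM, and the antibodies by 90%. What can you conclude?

My signal requires two things: fusion must bring the proteases to pro-Pho8p, and the matured phosphatase must then turn over its substrate. So I should consider whether LegC3 could block the reporter while leaving fusion intact.

Maturation happens inside the fused vacuoles, where a soluble protein added outside has no ready access. LegC3 could meet the enzymes once detergent is added for the colour reaction, but by then maturation has occurred and the mixture is normally diluted substantially into alkaline assay buffer. It would have to be a potent phosphatase inhibitor under those conditions to remove 70% of the signal, and I see no reason to expect that of a coiled-coil Legionella effector. Adding LegC3 after the 90 minutes would check this easily, and I would expect no effect.

The 90% inhibition by the antibodies tells me that nearly all the signal depends on Sec17p and the SNARE Vam3p, so the loss cannot be merely a reduction in background.

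I conclude that soluble LegC3 inhibits homotypic yeast vacuole fusion in vitro in a dose-dependent manner, by about 70% at 3.5 µM. The experiment does not identify its target or distinguish between effects on priming, docking and bilayer merger.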